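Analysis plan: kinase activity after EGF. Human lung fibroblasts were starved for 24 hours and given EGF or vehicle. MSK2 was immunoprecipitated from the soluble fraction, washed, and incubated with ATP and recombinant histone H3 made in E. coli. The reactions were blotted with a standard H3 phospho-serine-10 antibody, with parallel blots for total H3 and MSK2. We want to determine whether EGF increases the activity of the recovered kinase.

Quantify the standard H3S10ph blots as the primary outcome. That choice would need reconsidering if the substrate were the fibroblasts' own histones. There, the detectable EGF response can fall on tails dimethylated at lysine 9, which many S10ph antibodies cannot bind, so a peptide-validated H3K9me2S10ph antibody is needed alongside. Laboratories differ on that pattern, and any later work on cellular chromatin should check it with both probes. Our substrate was made in bacteria and carries no lysine 9 methylation, and the reaction supplies no methyl donor.

The analysis will proceed as follows.

1. Confirm that the bands lie within each antibody's linear range and that product was still accumulating linearly when the reactions stopped.
2. Check that reactions lacking ATP or added H3 give negligible signal.
3. Divide each S10ph intensity by total H3, then correct for the amount of MSK2 recovered.
4. Express each value relative to the vehicle mean.
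5. Report the fold change with a confidence interval, treating independent cultures as replicates.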